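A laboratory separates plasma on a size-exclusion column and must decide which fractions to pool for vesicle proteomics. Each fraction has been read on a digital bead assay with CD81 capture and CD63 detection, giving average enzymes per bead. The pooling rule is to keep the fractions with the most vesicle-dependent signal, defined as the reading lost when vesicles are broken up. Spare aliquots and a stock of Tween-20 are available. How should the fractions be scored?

Begin with what produces a reading. Within the linear range, an untreated fraction gives U = B + cN, where B is the blank, N is the number of objects bearing both markers, and c is the response per object.

Suppose treatment turns each original object into an average of g detectable pieces. If the response per piece is similar, the treated reading is T = B + cgN. The pooling score is therefore

U − T = cN(1 − g).

This equals the wanted signal, cN, only when g is near zero. Merely opening vesicles does not ensure that. Tween-20 at up to 15% can push the apparent g toward three, probably because several fragments from each vesicle retain both proteins. The score then approaches −2cN, and the richest fractions rank last.

To make g small, the membrane must be divided until pieces seldom carry both markers. About 20 minutes of sonication alone is the better-supported treatment, which leads to this procedure.

1. Divide a strongly positive fraction into matched, detergent-free aliquots.
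2. Sonicate them with cooling for 0, 5, 10, 20 and 30 minutes, because instruments differ and short treatment may leave g high.
3. Read equal inputs with a blank, and estimate g = (T − B)/(U − B).
4. Select the earliest time at which g settles near zero.
5. Where possible, verify with single-protein assays that CD81 and CD63 remain detectable. Epitope damage would lower T too.
6. Apply that treatment to an aliquot of every fraction, rank the fractions by U − T, and pool the untreated material from the best ones.

The fragment explanation has not been directly observed, and support comes from limited work on purified plasma vesicles. Repeat the time course on a late, protein-rich fraction before assuming that one duration suits the whole column.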